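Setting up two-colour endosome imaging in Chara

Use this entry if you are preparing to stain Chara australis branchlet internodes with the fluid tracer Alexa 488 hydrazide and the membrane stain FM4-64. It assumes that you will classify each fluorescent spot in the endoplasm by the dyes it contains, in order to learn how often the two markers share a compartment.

A spot is classed as double-labelled only when it has collected enough of each dye to be detected, so the counts reflect staining as well as traffic. Following a 10 minute room-temperature pulse and a 20 to 30 minute chase, more than 40% of Alexa spots in these cells lack visible FM4-64, even though FM4-64 marks many more structures overall. This resembles cargo sorting but is insufficient evidence for it. Unequal retention in the wall is one unconfirmed explanation.

To obtain co-labelling, incubate the cells on ice for 45 minutes in a mixture of 2 mM Alexa 488 hydrazide and 10 µM FM4-64. Rinse and allow about 40 minutes at room temperature. Over 90% of Alexa spots will then contain FM4-64.

If you see no cytoplasmic Alexa spots at the end of the cold step, continue, because they build up on warming. If intensity correlation is only middling, count the spots before changing anything. Judge the staining by the percentage of Alexa spots that also show FM4-64, and list the correlation as a separate measure.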